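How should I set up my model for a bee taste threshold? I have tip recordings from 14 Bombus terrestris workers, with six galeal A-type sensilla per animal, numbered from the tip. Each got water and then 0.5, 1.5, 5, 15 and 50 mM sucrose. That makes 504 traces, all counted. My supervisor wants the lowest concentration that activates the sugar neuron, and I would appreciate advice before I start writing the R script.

Most people would keep all six sensilla and subtract each blank or add `+ position`, but both fixes assume the background stays constant as concentration rises. Here it probably doesn't.

Sensilla 4–6 give more spikes to water alone than 1–3, and you can't sort those from the main sugar unit. They might even come from that cell. Lactose, xylose and mannose switch this firing off above about 10 mM. If sucrose acts similarly, a hair can trade water spikes for sugar spikes while its total barely moves. You could undercount by nearly the whole water response in half your traces and place the threshold too high. Skipping the blank just credits water spikes to sucrose.

So filter to sensilla 1–3 for every animal, keep their counts separate, and run:

`spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)`

Compare each level with water, correcting for multiple tests, and quote the lowest significant increase with the level beneath it. The position effect isn't widely replicated, so plot your blanks by position and settle the selection before looking at sucrose.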